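A nearly blank lane in a reconstituted yeast DNA repair assay is easily misread as a dead polymerase. The enzyme may be fine. The mismatch sensor suppresses its background product when it slightly outnumbers the clamp that both proteins bind, possibly by monopolising it. Varying the ratio of sensor to clamp is a way to test that idea.

Missing peptides in a mass spectrometry search can mislead too. Each spectrum goes to one winning sequence, and low-confidence database entries can beat the true one. Deleting their matches afterwards recovers nothing; they must be excluded beforehand. In both settings, a sound component can look bad when something else claims what it needs.

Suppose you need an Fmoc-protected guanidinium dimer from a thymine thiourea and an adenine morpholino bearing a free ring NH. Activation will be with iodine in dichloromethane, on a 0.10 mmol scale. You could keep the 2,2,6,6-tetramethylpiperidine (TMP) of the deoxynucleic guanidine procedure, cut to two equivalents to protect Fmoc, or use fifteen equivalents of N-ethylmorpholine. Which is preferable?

Here the contested item is the carbodiimide made from the thiourea. The morpholino stands where the polymerase or true peptide stood, and TMP is the intruder. Although hindered, this secondary amine traps the intermediate and generates the major side products, so a good monomer seems to couple badly. Two equivalents still compete. Supplying more thiourea would feed both amines, so follow the database remedy and exclude the rival from the start.

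Choose N-ethylmorpholine. It is tertiary and forms no stable adduct, and a large excess gives more product with Fmoc intact. These amounts are starting points.

1. Dissolve 0.11 mmol of morpholino amine in 2–4 mL of dry dichloromethane.
2. Add 30 mg of iodine, then 190 µL of N-ethylmorpholine (1.5 mmol).
3. Add 0.10 mmol of thiourea last, and stir at room temperature until it is consumed.
4. Confirm the product's neutral mass: thiourea plus amine minus 33.99 Da.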